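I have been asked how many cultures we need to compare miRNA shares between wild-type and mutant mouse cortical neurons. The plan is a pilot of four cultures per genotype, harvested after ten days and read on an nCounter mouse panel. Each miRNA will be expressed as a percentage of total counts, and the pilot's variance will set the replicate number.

My denominator would contain only what one detection method manages to find. When a method consistently loses particular sequences, repetition gives a more precise version of the same incomplete total. I remember that bacterial genomes assembled from short reads can lack many transfer RNA genes, because these sit in repeats, and deeper sequencing doesn't restore them.

If the panel drops a major miRNA, all my other percentages will be too high. That miRNA's variation will also be missing, so I could size the experiment on the wrong variance.

I have a candidate. The human v1 kit can fail to detect miR-124 even where qRT-PCR makes it the dominant miRNA of induced neurons. Nobody has established why, and for the mouse panel it is only a suspicion.

So I'll reserve RNA from each pilot culture and run qPCR for the miRNAs expected in cortex, including miR-124, whatever their counts. I'll add two anchors that both platforms measure well. For anything abundant but missed, I'll average the two estimates of normalised anchor counts × 2^(anchor Cq − target Cq). Then I'll recompute all shares and calculate the replicate number from those.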